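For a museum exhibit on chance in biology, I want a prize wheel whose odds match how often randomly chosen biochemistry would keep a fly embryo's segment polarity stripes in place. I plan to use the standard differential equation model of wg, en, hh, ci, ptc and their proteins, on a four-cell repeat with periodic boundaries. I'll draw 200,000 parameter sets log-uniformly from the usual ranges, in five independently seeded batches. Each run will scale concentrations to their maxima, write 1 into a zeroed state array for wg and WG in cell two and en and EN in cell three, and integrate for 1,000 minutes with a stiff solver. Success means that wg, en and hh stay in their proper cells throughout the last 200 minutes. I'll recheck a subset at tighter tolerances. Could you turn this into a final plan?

The wheel is meant to show how often stripes are kept, so each run should begin like an embryo that has just formed them. Does the zeroed array resemble that embryo? It lacks ci and ptc, which are already expressed by then. With no CI repressor present, WG could switch on en in cell one as well as cell three, and feedback could make the error permanent. Sets capable of holding the pattern would count as losers, probably making your wedge too narrow. Neither new seeds nor tighter tolerances would expose this.

Build the background separately for each draw, since its levels depend on the parameters. Solve the ci and ptc subnetwork, proteins included, for its steady state without EN or HH, and use those levels everywhere outside the en stripe. Then seed the stripes, integrate, score and recheck as you proposed. Multiply the pooled success fraction by 360 degrees for the wedge, and rerun the same draws from zeros to report how much the start matters.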